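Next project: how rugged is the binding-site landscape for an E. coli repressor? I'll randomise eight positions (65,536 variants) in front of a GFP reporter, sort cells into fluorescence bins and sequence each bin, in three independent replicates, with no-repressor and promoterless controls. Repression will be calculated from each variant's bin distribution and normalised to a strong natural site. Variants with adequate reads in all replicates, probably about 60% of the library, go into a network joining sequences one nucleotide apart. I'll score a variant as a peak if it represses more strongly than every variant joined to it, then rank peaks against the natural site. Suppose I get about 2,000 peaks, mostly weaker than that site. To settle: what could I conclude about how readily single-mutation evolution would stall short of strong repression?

Each sequence has 24 single-mutation neighbours, but 60% coverage leaves roughly 14 visible. A variant with just one better neighbour therefore has about a 40% chance of appearing to be a peak, assuming random loss. Poorly sampled regions will be worse. The missing sequences remain available to evolution, so this could create many false traps.

Noise adds to the problem, because on a plateau of weak binders some variants beat their neighbours by chance. With entirely random scores, roughly one in 15 of the 39,000 retained variants would be a peak, giving about 2,500. A count of 2,000 mostly weak peaks could thus arise from a single smooth hill surrounded by a noisy plain.

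Even genuine peaks matter only in proportion to the paths they capture. A few strong peaks could attract most adaptive walks.

The count consequently does not show that evolution readily stalls. Peak frequency should be examined against the number of measured neighbours, peaks should be required to exceed neighbours beyond replicate error, and the result should be compared with a smooth simulated landscape given the same gaps and noise. Measuring all 24 neighbours of selected weak peaks would test them directly. Stalling can then be estimated from adaptive walks that allow effectively neutral steps.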